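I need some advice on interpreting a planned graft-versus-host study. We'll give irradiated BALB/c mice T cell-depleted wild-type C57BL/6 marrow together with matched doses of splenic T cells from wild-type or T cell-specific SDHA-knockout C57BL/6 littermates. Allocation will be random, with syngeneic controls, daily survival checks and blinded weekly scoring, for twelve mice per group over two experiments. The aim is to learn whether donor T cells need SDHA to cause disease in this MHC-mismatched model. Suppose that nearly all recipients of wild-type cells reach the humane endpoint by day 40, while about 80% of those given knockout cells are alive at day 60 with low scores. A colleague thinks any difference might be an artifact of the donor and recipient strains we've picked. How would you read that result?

Let's ride along with a donor T cell. We leave the spleen, spend a few hours being purified and held cold, and enter an irradiated BALB/c mouse. Within hours we reach lymphoid tissue and meet inflamed antigen-presenting cells bearing foreign MHC. Over the next few days we must grow, divide repeatedly and travel to gut, liver and skin. Without SDHA, we face that demand with a broken TCA cycle and no complex II activity.

Could the strains create the difference? Our wild-type counterpart comes from a littermate, sees the same H-2d antigens and enters an equally irradiated host with the same marrow. The pairing sets how severe the challenge is, but it does so for both of us. An artifact would need something like a linked antigen that makes the host selectively reject knockout cells, which is a remote prospect in an irradiated host already facing a full MHC mismatch. Another pairing might change the effect's size, but that concerns how far we can generalise.

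Could we instead be dead or unfit before we arrive? We are mostly resting during preparation, with low energy needs, so a short wait is unlikely to eliminate us selectively. It would probably take a severalfold shortfall in viable naive cells to turn near-uniform lethality into mild disease. Matching live cell doses and checking subsets in the inoculum covers that. If we falter after meeting alloantigen, that is part of the requirement being tested.

So we read the result at face value: donor T cells need SDHA to cause full, lethal graft-versus-host disease in this model. Healthy syngeneic controls would confirm that the disease is driven by alloreactivity, and low scores at day 60 indicate sustained protection. Whether the cells fail in expansion, survival or effector function remains open, but the strain choice doesn't undermine the conclusion.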